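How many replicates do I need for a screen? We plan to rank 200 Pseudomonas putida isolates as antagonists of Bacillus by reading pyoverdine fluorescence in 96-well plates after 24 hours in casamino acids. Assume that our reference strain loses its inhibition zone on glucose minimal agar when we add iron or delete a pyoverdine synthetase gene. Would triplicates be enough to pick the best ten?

Best answer: Your readout rests on equating a knockout's effect with the effect of one product. Disabling a component often disables several processes that use it, and the familiar one collects the credit. For instance, shortening a protein's docking site for 14-3-3 partners also impairs its phosphorylation, so cell assays exaggerate the loss of affinity.

If your deletion removes a second antimicrobial, extra replicates will just identify the brightest isolates more precisely, while you discard good antagonists.

That can happen in P. putida: blocking pyoverdine synthesis can abolish a separate inhibitory activity, possibly through shared machinery, though nobody knows how commonly. Iron turns off the same pathway and cannot distinguish the two.

Spend your first replicates validating the readout. Test HPLC-checked pyoverdine on your original agar and indicator at doses spanning what the strain makes, including iron-saturated and solvent controls. Measure fluorescence and activity from both media, comparing extracts on one agar. If realistic doses reproduce the zone and activity purifies with pyoverdine, set replication from the pilot's variance. If bright cultures are inactive or the pure compound is feeble, rank the isolates by replicated inhibition zones.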